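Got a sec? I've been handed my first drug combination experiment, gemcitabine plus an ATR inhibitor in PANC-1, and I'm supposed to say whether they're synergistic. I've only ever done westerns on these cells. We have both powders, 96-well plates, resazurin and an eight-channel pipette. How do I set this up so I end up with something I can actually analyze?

Use a dose matrix, with every dose of one drug crossed with every dose of the other, after first finding each drug's IC50 alone.

Make 10 mM stocks (gemcitabine hydrochloride in water, the inhibitor in DMSO) and freeze aliquots. Seed 2,000 to 3,000 cells in 100 µL in the inner 60 wells, filling the edges with medium. The next day, treat with nine threefold dilutions from 10 µM. After 72 hours, add resazurin to about 44 µM, incubate for two to four hours, and read fluorescence at 560/590 nm. Controls should still be subconfluent.

For the matrix, run zero plus seven gemcitabine doses across and zero plus five inhibitor doses down, using the remaining wells for vehicle controls and cell-free blanks. Put most doses at or below each IC50, since synergy is invisible when one drug already kills everything. Prepare both series at four times final concentration in a spare plate, then transfer 50 µL of each with your multichannel. Keep DMSO equal throughout, ideally at 0.1%. Run duplicate plates on three separate days.

Subtract blanks, express values as percent of vehicle, and upload them to the free SynergyFinder web tool. Bliss scores above about 10 across neighboring doses, reproduced between runs, support synergy, while scores near zero suggest additivity. Don't worry if gemcitabine plateaus well short of complete killing, which is common in PANC-1.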